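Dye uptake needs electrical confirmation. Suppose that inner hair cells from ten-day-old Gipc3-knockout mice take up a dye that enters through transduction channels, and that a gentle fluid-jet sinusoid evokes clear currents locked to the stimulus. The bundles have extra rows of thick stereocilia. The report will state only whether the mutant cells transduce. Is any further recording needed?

Further recording matters when you need the maximum current. In these cells a sinusoid alone understates it, and the remedy is to insert a step toward the tallest row between two identical bursts and report both responses.

Here the question is only whether transduction is present. A clear response to the plain sinusoid establishes that, and a larger current would give the same answer. Keep the drive gentle so that the rows stay together, show the traces without calling them maximal, and conclude that the cells transduce.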